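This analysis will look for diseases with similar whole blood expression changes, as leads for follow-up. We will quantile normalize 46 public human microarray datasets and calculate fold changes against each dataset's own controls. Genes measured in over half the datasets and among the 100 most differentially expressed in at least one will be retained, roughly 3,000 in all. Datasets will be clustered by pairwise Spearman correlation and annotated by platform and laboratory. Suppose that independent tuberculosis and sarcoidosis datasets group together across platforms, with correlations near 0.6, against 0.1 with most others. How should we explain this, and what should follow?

I first wonder whether the arbitrary cutoff of 100 genes could create this grouping. Forty-six lists give at most 4,600 entries, collapsing to about 3,000 genes. Any two datasets nominate at most 200, or roughly 7% of the panel. Spearman correlation limits the influence of extremes: even if those 200 occupied matching extreme ranks and the rest were unrelated, I would expect only about 0.2. Reaching 0.6 requires agreement across many hundreds of genes. Selecting responsive genes may raise correlations relative to the whole transcriptome, but the same panel gives 0.1 with most other diseases. Choosing 50 or 200 genes is very unlikely to close that gap.

Could technical similarity supply that much agreement? Fold changes against each dataset's own controls remove much of the probe and laboratory baseline, and the grouping holds across independent datasets and platforms. Residual batch effects would have to align repeatedly with these two diagnoses, which seems unlikely.

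I also think about what whole blood contains. Neutrophils make up roughly half to two-thirds of leukocytes, and a fall in lymphocytes from about 30% to 15% could halve many transcripts together. That is large enough to contribute substantially. It would still be a real similarity between the diseases, although it wouldn't necessarily reflect altered regulation within cells.

I would read the result as a shared blood response and a sound lead. Both diseases are granulomatous, and the likeliest explanation is common interferon signalling and myeloid inflammation, with reduced lymphocyte representation. It doesn't establish a common cause. Next I would identify the concordant genes, looking for STAT1, the GBP family and related pathways, and use blood counts or deconvolution to estimate the contribution of cell composition. I would then test the shared signature, and any distinguishing genes, in an independent cohort of untreated patients with both diagnoses and other inflammatory lung diseases.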